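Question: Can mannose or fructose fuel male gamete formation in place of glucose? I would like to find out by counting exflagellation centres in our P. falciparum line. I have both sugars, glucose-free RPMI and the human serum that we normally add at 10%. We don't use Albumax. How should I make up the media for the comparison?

Best answer: Use 0.1% serum in all washes and activation media, then add each sugar separately. At 10%, serum provides enough glucose to make a useless sugar look effective. Leaving serum out makes even glucose-fed cells unreliable, so a useful sugar could look ineffective. The 0.1% supplement carries only about 5 µM glucose, whereas half-maximal exflagellation takes around 100 µM. Support for this level is limited to one strain tested with glucose. Before comparing sugars, verify in three separate cultures that glucose restores your usual counts and that no added sugar gives none.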